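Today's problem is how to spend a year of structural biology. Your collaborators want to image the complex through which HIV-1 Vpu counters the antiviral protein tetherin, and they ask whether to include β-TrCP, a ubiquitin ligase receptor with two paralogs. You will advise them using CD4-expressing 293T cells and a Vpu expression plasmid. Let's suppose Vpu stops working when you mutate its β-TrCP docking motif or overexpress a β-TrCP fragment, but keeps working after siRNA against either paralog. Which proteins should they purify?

Each of those readings comes from interrupting something, so ask what was interrupted. The mutation spoils a site on Vpu. The fragment sits on that very site. You have learned twice that the site matters. The siRNA lowers production of a receptor, and in these cells Vpu carries on. None of the three shows you a cell known to have no β-TrCP.

In 293FT cells, taking away both genes pushes Vpu down to about the mutant's level, and supplying β-TrCP2 brings it back. So crossing the receptor off your shopping list could waste the year. But different labs see different things, and you should find out what your cells do.

Start with knockdown of each paralog and of the pair. Use 50 pmol of each siRNA on two consecutive days, then harvest after another 48 hours. Measure depletion, by protein if you can, and make sure a process known to need the ligase has failed.

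Under every siRNA, control included, test wild-type Vpu, mutant and no Vpu. Divide by that condition's own no-Vpu value, since the baseline can shift. Keep separate measurements of tetherin function, surface tetherin and total tetherin, because they need not move together.

Has wild type fallen to the mutant's level? Then confirm by rescue with an siRNA-resistant receptor. Is it still higher? Note by how much, say that it persists after knockdown, and hold the order, however good your control looks.

Your next move is the one that counts most. Try knocking out both genes and adding the receptor back, again with wild type beside mutant. The mutant is your floor, because some activity may have nothing to do with the motif.

If wild type stays above that floor in the knockout, advise looking for another partner before committing. If it drops to the floor and add-back lifts it, tell your collaborators to purify β-TrCP with Vpu and tetherin.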